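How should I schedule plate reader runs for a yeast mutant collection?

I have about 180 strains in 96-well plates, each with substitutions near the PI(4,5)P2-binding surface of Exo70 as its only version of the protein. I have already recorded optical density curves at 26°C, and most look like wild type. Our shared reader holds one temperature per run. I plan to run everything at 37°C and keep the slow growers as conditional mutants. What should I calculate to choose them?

Best answer: A warm growth curve records the net result of several things that heat does. It can weaken a mutant protein, and it also raises the cell's PI(4,5)P2, which may help a poor binder stay on the membrane. The balance need not worsen with each degree. Lipid-pocket mutants can fail at 35°C and still grow at 37°C, and no calculation on your two planned temperatures would reliably identify them.

1. Book a 35°C run for the whole collection as well as the 37°C run. This matters more than your choice of statistic. If you test only the 37°C hits at 35°C, you will already have dropped the strains in question.

2. Start every run from comparable 26°C precultures, with wild type and blanks on each plate. Check the liquid temperature in central and edge wells of a dummy plate, because a two-degree error could change a call.

3. Subtract the blank and fit the slope of log optical density against time during exponential growth. Divide by the wild-type slope from the same plate, counting flat curves as zero.

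4. Keep strains whose ratio is near one at 26°C and falls well beyond replicate scatter in either warm run.

5. Retest them at 26, 30, 35, and 37°C, including spot plates with wild type. Repeat any dip and recovery from fresh cultures. Each strain's lowest point is its restrictive temperature, which is the only warm run it needs afterward unless you change the construct.

6. Report the ratios separately, and mark skipped temperatures as untested.

7. If a strain recovers at 37°C, compare extra Mss4, which synthesizes PI(4,5)P2, with empty vector at its worst temperature. Rescue is suggestive of compensation but is not proof.

This pattern rests on a few Boi1 alleles, so Exo70 may not show it. The additional run is how you check.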